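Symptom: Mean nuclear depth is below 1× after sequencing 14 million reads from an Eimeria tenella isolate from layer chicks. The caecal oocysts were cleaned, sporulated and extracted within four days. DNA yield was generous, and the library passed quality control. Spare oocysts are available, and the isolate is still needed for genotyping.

The likely cause is extracting too soon. That generous yield was probably mostly host and bacterial DNA, which needs weeks to decay. Leave the spare oocysts shaking in 2% potassium dichromate at room temperature, and extract again about five weeks from harvest. Expect less DNA but perhaps ten times your present depth, since most of the improvement follows sporulation. Organellar reads will remain a minor share. Support for this exact interval is slight, so confirm by weekly qPCR that parasite nuclear copies per nanogram have stabilised before paying for another run.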